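A brain imager would naturally assume that a fast brightening means neurons firing. I read that, through a running mouse's skull, it can occur with a calcium-insensitive label too, perhaps because constricting vessels leave less blood to absorb light.

Spore researchers face something similar when estimating dipicolinic acid by ultraviolet absorbance. Unidentified material can give nearly empty mutants a healthy reading. Both times, a plausible signal comes from elsewhere in the sample.

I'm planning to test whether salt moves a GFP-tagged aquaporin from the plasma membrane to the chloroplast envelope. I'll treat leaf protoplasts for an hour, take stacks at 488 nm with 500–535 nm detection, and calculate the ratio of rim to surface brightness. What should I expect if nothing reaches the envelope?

My numerator comes from a pigmented structure, and native light there will be booked as label. Like the spore contaminant, chloroplasts can supply a reading without any target, and like the brain flash, it can look right. The ratio may well exceed zero. If surface GFP dims, it could even rise, faking relocation.

Green rims can be autofluorescence, regardless of chlorophyll's red peak. I'll image GFP-free cells with and without salt at identical settings, and compare rim lifetimes with the labelled surface and chloroplast interior. GFP should give around 2–3 ns, and background usually less. Spectral unmixing is my fallback. I'll claim arrival at the envelope only if the rim contains GFP.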